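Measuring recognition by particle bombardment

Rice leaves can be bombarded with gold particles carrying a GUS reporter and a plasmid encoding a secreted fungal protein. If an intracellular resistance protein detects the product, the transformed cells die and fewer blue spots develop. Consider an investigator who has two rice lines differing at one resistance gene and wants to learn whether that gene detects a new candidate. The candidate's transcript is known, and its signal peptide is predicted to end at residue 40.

Equal spot counts from a single construct beginning at residue 41 could wrongly eliminate the candidate. When predicted cleavage lies much beyond residue 30, the deleted region may contain residues that stabilise the protein or allow its detection. Restoring only a few can restore the response. An unshortened construct can also mislead, since some effectors are detected only without their signal peptide.

The remedy is to vary the starting point in the first experiment. Obtain the complete intron-free coding sequence and retain it as one construct. Derive others that omit 20, 25, 30, 35 and 40 residues, plus any boundary offered by a second prediction program. For an omission of k residues, amplify from coding nucleotide 3k + 1 through the native stop and supply a start codon. Bombard both lines with each version in an identical vector, including a known recognised pair as a control.

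A consistent loss of spots confined to the resistant line supports recognition, even if other versions are inactive. The lengths are only starting points, and an active version does not show where the fungus cleaves the protein.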